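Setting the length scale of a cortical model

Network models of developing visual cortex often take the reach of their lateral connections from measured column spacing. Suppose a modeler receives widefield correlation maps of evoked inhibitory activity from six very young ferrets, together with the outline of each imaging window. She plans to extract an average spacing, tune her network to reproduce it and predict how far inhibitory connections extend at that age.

The prediction is meaningful only if the measured length belongs to the cortex. Wavelet fitting yields a preferred wavelength even for activity that rises and falls everywhere together, apparently because the window's boundary supplies something to fit. A network tuned to that number would turn the geometry of a craniotomy into a claim about axons.

Before tuning, the modeler should make one artificial map per ferret, holding correlation constant throughout its outline, and analyze it with exactly the settings used for the recordings. Software that removes the mean calls for a smooth, nonperiodic falloff with matched noise instead. She should then compare recorded and artificial wavelengths in a paired test across ferrets, giving both values and a confidence interval for their difference.

If the two separate, and broadly filtered maps contain repeating patches, the spacing can serve as the model's target. If either condition fails, these data cannot set the connection range, however closely the animals agree. Spontaneous activity may be modular at the same age and could supply a target, provided it passes the same checks and the model is meant to describe it.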